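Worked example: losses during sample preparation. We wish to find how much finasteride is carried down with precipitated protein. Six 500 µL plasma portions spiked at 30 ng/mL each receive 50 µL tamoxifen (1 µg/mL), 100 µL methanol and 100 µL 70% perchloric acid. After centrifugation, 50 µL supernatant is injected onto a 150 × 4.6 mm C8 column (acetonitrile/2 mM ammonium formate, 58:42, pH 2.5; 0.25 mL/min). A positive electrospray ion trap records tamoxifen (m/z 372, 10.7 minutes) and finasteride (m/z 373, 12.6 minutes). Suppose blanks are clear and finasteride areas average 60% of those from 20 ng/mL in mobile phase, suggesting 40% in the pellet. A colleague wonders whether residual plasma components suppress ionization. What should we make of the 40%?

The reference concentration is right, since 15 ng in 750 µL is 20 ng/mL. However, peak area depends on both how much drug reaches the source and how well it ionizes, and only the extracts contain plasma components and acid.

Could suppression be large here? The column holds roughly 1.5 mL of liquid, so unretained material emerges at about 6 minutes. Finasteride at 12.6 minutes has a retention factor of only about one. Precipitation leaves salts and many small molecules behind, and each 50 µL injection contains roughly 1.5 M perchloric acid. Material tailing from that front could readily reduce the signal by tens of percent. Clear blanks do not exclude this, because a suppressing substance need not give a peak at m/z 373. Tamoxifen cannot correct for it either, as it elutes at another time and has its own precipitation losses.

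To separate the effects, process blank plasma identically and spike its supernatant to 20 ng/mL. Dividing the original extracts' area by this sample's area gives recovery, while dividing this sample's area by the mobile-phase standard's gives the matrix effect. If it reads 100% of the standard, the preparation really loses 40%. If it reads 60%, essentially nothing is lost.

The colleague's doubt is justified. The 40% is a combined shortfall from recovery and ionization, and cannot be assigned to the pellet until that comparison is run.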